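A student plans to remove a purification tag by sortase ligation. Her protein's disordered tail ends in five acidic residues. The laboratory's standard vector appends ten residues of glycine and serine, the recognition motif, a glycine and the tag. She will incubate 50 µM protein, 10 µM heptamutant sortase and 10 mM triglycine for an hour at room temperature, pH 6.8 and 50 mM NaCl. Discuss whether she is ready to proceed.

Model answer. A recognition site is being added near a stretch of unusual composition. Adjacent residues can impede an enzyme even on a flexible chain, and for sortase an acidic run can make ligation slow and incomplete, possibly by hampering entry of the motif's leucine into the binding pocket. That would leave tagged protein in her sample.

However, the problem arises when the run immediately precedes the motif. Her vector puts ten glycine and serine residues between them, and under her conditions such a junction should react completely in about 30 minutes. She should use the standard vector and run the hour's incubation as planned.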